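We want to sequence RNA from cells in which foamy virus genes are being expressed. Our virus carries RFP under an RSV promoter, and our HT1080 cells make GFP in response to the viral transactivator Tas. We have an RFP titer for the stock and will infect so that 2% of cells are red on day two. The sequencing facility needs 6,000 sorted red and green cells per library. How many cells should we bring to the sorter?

A cell reaches your collection tube by passing three steps. It first becomes red, with probability f. The RSV promoter works without Tas, so silent or defective genomes can pass this step. The red cell then turns green, with probability p, which requires Tas expression to start from a weak internal promoter. Finally, it is recovered, with probability r. From N cells you therefore collect k = N × f × p × r, so N = k/(f × p × r).

The term most easily misjudged is p. Permissive cells suggest a half or more, but plan on about a tenth. Assuming r = 0.5, you need 6,000/(0.02 × 0.1 × 0.5), or six million cells per library. Budgeting on p = 0.5 would deliver a fifth of your target.

Do not borrow p from a virus with RFP linked to Tas. Its overlap is high because cells lacking Tas never turn red.

The one-tenth estimate has narrow support, so measure f, p and r in a small, low-multiplicity sort first. Repeat this for any treatment, since inhibiting the internal promoter can lower p much more than f.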